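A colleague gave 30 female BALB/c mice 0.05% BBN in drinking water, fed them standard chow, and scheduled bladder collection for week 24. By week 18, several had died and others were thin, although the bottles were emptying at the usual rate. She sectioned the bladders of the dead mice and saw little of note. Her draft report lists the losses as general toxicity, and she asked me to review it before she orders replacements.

Checking only the bladder is customary, but it misses the likeliest killer here, invasive urothelial carcinoma of the renal pelvis or ureter. On this regimen, expect it in nearly nine of ten evaluable BALB/c females by weeks 17–20, and bladder cancer in under a fifth. Earlier deaths are common. She should assess the thin mice now, end future cohorts near week 17, and section both renal pelves and entire ureters, including from carcasses. Chow must stay constant, since diet can shift tumor site. Evidence is limited, so histology must confirm the cause.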